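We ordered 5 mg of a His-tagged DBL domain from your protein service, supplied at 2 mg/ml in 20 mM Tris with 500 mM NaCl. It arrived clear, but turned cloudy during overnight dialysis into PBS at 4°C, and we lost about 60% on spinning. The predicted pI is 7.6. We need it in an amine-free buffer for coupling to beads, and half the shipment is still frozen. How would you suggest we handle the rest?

Keep the salt at 500 mM and exchange the rest quickly by desalting. Most likely, dropping to about 150 mM NaCl at pH 7.4, close to the pI, made the protein insoluble.

1. Thaw, spin and keep on ice. Refreeze spare material in small aliquots only if testing must wait.
2. Exchange two 50 µl portions by spin column, one into 0.1 M sodium bicarbonate, 500 mM NaCl, pH 8.3, and one into 50 mM MES, 500 mM NaCl, pH 6.5.
3. Leave them for your intended coupling time, spin, and compare soluble recovery by A280.
4. Exchange the bulk into the better buffer, dilute to 0.5 to 1 mg/ml, and couple immediately. Two desalting passes remove residual Tris more reliably.

Bicarbonate is my first choice for NHS or CNBr beads, for one to two hours at room temperature. NHS coupling also works at pH 6.5, given longer, and MES suits preactivated carboxyl beads.

If both samples cloud, try 0.25 mg/ml with 10% glycerol, or capture the protein through its His tag if noncovalent attachment will do. Avoid reducing agents, since DBL domains need their disulphides.

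The supernatant from your first attempt should still hold about 1 mg. If it remains clear and is monomeric by size exclusion, use it for a pilot coupling.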